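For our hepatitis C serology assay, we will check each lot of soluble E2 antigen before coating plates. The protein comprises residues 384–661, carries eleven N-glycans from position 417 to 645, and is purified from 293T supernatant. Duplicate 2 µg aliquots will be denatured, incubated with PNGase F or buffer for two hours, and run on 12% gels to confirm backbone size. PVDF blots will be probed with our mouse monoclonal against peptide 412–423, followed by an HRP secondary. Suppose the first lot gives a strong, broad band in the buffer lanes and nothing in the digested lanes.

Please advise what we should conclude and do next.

The strong, broad band is what glycosylated E2 should give, and it shows that the antibody, secondary and transfer work. Digestion should sharpen it to roughly 31 kDa, plus any tag. An empty lane means that either the protein or its recognition has been lost.

Your antibody's target makes the second more likely. Peptide 412–423 includes the glycosylation sites at 417 and 423, and PNGase F converts each glycosylated asparagine to aspartate as it removes the sugar. The digested protein therefore differs in sequence and charge from the peptide the antibody was presumably raised against. An antibody can tolerate a glycan pointing away from it yet fail on that substitution, so a successful digest risks erasing your signal. I can't be certain of this without knowing which residues it contacts.

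Proteolysis is the main alternative. The buffer incubation argues against a protease in the lot, although one could arrive with the enzyme or attack the stripped protein more readily. Complete loss in two hours without visible fragments would be somewhat surprising. A 31 kDa protein should neither run off a normally run 12% gel nor pass entirely through PVDF, and precipitation is unlikely after denaturation in detergent. Failed or partial digestion would leave the original band or a ladder.

Don't reject the lot on this blot, but treat its backbone size as unconfirmed. Repeat the digest and read it on a Coomassie-stained gel, where 2 µg should be easily visible, with an enzyme-only lane because PNGase F runs nearby at about 35 kDa. If the broad band collapses to a distinct band of the expected size, go on to coat plates and use that readout for future lots. If E2 is missing from the stained gel too, hold the lot, since the loss is then real.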